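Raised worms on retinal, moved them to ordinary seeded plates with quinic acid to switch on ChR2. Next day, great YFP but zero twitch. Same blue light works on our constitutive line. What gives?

Your ChR2 was probably made after the retinal was taken away. Quinic acid switched it on only once the worms were on plain food, and free retinal carried over from earlier doesn't last well. YFP glows whether or not the channel has its chromophore, while a constitutive line loads its ChR2 throughout growth on retinal.

Put both on the induction plates. Keep your quinic acid dose, seed with OP50 containing 100 to 500 µM all-trans retinal, and leave the worms there in the dark until testing. Run a plate with quinic acid alone alongside. For a quicker answer, move today's bright worms onto retinal for three or four hours and retest. A twitch settles it, though a negative deserves an overnight try.

If they still don't respond, check these in order:

- There may be too little channel at the membrane yet. Induce for up to 48 hours and raise the blue light toward 5 mW/mm², using no-retinal controls because worms avoid strong blue anyway.
- The retinal may have gone off. Raise the constitutive line on the same batch to check.
- Expression may be in different cells from your constitutive line, so compare the YFP patterns.

Leave about 15 minutes of darkness between checking YFP and testing, since the excitation light can desensitize ChR2.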